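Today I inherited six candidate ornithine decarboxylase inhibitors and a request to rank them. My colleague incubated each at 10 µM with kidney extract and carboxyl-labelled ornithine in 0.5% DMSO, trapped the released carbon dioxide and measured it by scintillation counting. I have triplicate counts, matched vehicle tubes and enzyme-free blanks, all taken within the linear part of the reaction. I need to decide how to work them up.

I should normalise to the vehicle tubes and rank as usual. This much DMSO would worry me with a cucurbit[6]uril/DSMI readout, where it drives dye from the host and removes most of the fluorescence, even in controls. These data are counts of trapped carbon dioxide, so that competition cannot occur. The matched tubes account for ordinary solvent effects on the enzyme.

I will subtract the blank, divide each compound's counts by the corrected vehicle counts and put the lowest remaining activity first, reporting the spread of the triplicates alongside it.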